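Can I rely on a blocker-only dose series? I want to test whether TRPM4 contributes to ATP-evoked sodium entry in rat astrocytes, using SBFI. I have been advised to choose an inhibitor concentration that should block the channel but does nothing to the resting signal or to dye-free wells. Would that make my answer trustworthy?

Simply looking for a smaller signal confuses inhibition with the drug's own effects. In HGT-1 cells, 500 μM TPPO raises SBFI readings and obscures TRPM5's real contribution, while the TRPM4 blocker 9-phenanthrol overlaps the dye's spectrum.

The series can reveal such interference, though astrocytes may offer no clean concentration, and passing makes the result supportive rather than conclusive. Run solvent, ATP, inhibitor and both at three concentrations, plus dye-free inhibitor wells. If one passes, compare both-minus-inhibitor with ATP-minus-solvent. Otherwise, silence TRPM4 and verify the knockdown.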